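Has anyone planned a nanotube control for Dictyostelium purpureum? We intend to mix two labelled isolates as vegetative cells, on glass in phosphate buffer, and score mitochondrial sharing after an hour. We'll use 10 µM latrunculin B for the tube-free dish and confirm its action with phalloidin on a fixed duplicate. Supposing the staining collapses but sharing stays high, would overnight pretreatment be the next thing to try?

Best answer. Your confirmation measures the drug's target, which is a step removed from the thing you need gone. A cellular structure can outlast one of its ingredients if another takes the load. In that event the confirmation looks perfect while the control fails, and longer exposure may simply make the cells sicker.

Phalloidin reports F-actin, and fixation damages nanotubes, so your duplicate can't establish that the live cells are unconnected. In D. discoideum, your dose gives around 25 times the normal number of tubes, some containing mitochondria. Microtubules may be what supports them. For D. purpureum this is only a suspicion, but it could make tube-borne sharing look tube-independent.

Skip the overnight treatment and look directly at living cells. The candidate replacement is 50 µM cytochalasin D, which in D. discoideum leaves no tubes detectable even in the company of latrunculin B. Latrunculin A is a poor bet, as that species makes tubes in it at 5 µM.

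Both your species and your buffer differ from the established conditions, which use HL5. Compare solvent, latrunculin B, cytochalasin D and both drugs at equal DMSO for 20–60 minutes. Without washing, take z-stacks at 0.2–0.5 µm spacing, using brightfield or a fresh membrane stain. If the behaviour carries over, latrunculin alone should give many tubes and both cytochalasin dishes essentially none. Only then use cytochalasin as your control.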